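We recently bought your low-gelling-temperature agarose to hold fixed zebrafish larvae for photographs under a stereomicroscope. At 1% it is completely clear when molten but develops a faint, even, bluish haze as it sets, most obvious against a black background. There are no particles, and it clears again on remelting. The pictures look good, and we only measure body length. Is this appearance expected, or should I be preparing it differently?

Yes, that haze is expected, and you do not need to change your preparation. As agarose sets, its chains bundle into a fine network that scatters a little light. Blue light scatters most, giving a bluish cast that shows best against black. Remelting separates the bundles, so the solution clears again.

It will not affect body length measurements as long as the snout and tail are clearly visible. If you ever want more contrast, use just enough agarose to cover the larva, so there is less gel to scatter light.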